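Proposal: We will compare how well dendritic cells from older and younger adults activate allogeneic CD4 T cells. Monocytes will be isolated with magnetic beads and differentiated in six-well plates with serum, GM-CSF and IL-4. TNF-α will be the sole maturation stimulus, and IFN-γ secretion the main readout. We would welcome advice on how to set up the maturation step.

Review: The step you have left open is a handover between two signals, so you must decide how the first ends as well as how the second begins. A factor that builds a cell type can also restrain its further development. If it lingers, the final assay measures the balance of two competing influences.

In this system, the IL-4 that turns monocytes into immature dendritic cells works against TNF-α. Leaving it in reduces CCR7, chemotaxis and T cell stimulation, and could cost you half or more of the IFN-γ signal. The inhibition also differs among donors, so someone whose cells are especially sensitive to IL-4 could be recorded as having intrinsically weak dendritic cells.

Please specify complete removal of IL-4 before TNF-α is added. Pool the floating cells with the rest, centrifuge, and discard the spent medium. Give two or three generous washes in cytokine-free RPMI. Exchanging only part of the medium is unlikely to do, as a residue of 1 ng/mL still suppresses CCR7. Resuspend in RPMI containing 10% serum, 1000 U/mL GM-CSF and 20 ng/mL TNF-α, and harvest for the T cell cultures after 48 hours. The cells keep their viability and identity over that interval, so add no IL-4 back.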